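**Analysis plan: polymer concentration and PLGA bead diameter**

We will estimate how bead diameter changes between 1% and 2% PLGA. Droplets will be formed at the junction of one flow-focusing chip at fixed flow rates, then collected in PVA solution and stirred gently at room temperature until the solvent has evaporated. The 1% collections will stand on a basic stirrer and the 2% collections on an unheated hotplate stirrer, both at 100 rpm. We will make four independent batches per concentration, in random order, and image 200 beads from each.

**Equipment.** Assigning each formulation its own stirrer would invalidate the comparison if stirring broke up the droplets. In such processes, different models at matching settings can shift mean diameter by around a third, and every formulation must be made on a shared stirrer or on both. In this study, the chip forms the droplets before they reach the beaker. Final diameter follows from droplet volume and polymer content, while the stirrers only keep the beads suspended and assist evaporation. We will therefore keep the planned allocation and include no stirrer term.

**Primary analysis.** The batch is the experimental unit. We will take the natural logarithm of each batch's mean diameter and compare concentrations with Welch's t-test. The difference and its 95% confidence limits will be exponentiated to give the ratio of diameters at 2% and 1%.

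**Reporting.** We will show all eight batch means, give the coefficient of variation within each batch, and describe bead shape from the images. The ratio will be interpreted as the effect of polymer concentration at these flow rates.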